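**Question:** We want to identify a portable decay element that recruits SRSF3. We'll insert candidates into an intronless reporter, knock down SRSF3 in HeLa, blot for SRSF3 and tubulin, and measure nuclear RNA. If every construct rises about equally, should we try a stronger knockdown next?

**Best answer:** Your screen assumes that removing one component disables one function. Components often support each other, so the readout can reflect a second loss. In yeast, stripping GFP of lysines to block its degradation also leaves less GFP, possibly through misfolding.

Your second loss is decay machinery. In HeLa, SRSF3 knockdown also lowers RBM7, ZCCHC8 and MTR4, which form the exosome adaptor NEXT. Why is unsettled, but inert inserts could then pass as SRSF3 elements, and stronger depletion won't distinguish them.

Blot all three proteins against diluted control lysate, and measure a known NEXT substrate, such as a promoter upstream transcript. If the proteins fall, even an SRSF3-bound reporter may be rising indirectly. Then try comparing each candidate's decay with that of its binding-site mutant in undepleted cells, following nuclear and cytoplasmic RNA.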